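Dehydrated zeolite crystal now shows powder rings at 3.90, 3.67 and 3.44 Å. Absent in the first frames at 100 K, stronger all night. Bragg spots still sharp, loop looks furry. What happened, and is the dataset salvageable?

That's ice. Rings at 3.90, 3.67 and 3.44 Å are the classic hexagonal ice triplet, and the furry loop means frost accumulated overnight. With sharp Bragg spots, the dataset is very probably salvageable.

The likeliest cause is room air mixing into the cold stream because the nozzle is off centre or too far away. Centre it and bring it within about 5 to 10 mm, checking clearance. If the alignment is good, block draughts and check the shield gas flow. Persistent icing after that suggests damp gas, so have the dryer checked.

If the crystal is still mounted, keep it cold, since a dehydrated zeolite can readily take up the meltwater. Dislodge the frost with a fine fibre or a little liquid nitrogen, recentre, and recollect the worst runs.

Reintegrate with ice ring exclusion, also checking near 2.67, 2.25, 2.07 and 1.92 Å. Inspect scale factors and merging statistics against frame number, and drop the late frames if they deteriorate and completeness allows. The early frames may supply reflections lost under the rings, so process those unmasked. In refinement, look for outliers at the ice spacings before trusting weak density in the pores.

If too little survives, recollect on a freshly dehydrated crystal sealed in a capillary, which also lets you measure at room temperature.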